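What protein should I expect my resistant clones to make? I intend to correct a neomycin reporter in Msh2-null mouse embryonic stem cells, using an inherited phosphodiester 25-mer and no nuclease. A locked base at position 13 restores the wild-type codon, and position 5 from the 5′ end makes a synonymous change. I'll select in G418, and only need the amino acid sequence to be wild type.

Best answer: An unselected change near a donor's edge can be trimmed off while the selected one gets through. In these cells, position 5 is usually lost, apparently through an internal cut. People who need that change protect the three linkages immediately 3′ of it with phosphorothioates, because otherwise most of their clones lack it.

For that loss to affect your answer, though, the two outcomes would have to encode different proteins. Your outer change is synonymous. A clone that keeps it and a clone that drops it have the same amino acid at that codon, and both have the central correction.

Expect the wild-type protein from either. Use the oligo you have, select as planned, and confirm the corrected codon by routine sequencing.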